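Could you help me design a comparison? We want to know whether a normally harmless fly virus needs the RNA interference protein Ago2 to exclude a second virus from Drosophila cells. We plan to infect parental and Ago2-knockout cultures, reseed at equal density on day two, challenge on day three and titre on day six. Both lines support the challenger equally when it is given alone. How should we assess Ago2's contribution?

Most people would worry that the lines differ in permissiveness, but their equal support of the challenger answers that. I would look instead at the six days of exposure given to cells that lack a defence. A treatment can wear down the living material that produces a readout, and the missing output then passes for a specific block. Plant embryos put on a hormone synthesis inhibitor straight after dissection can all die, for unknown reasons, and their failure to form new embryos exaggerates their need for the hormone.

Your treatment is the first infection, and your output needs working cells. Sick knockouts would yield little challenger, suggesting that exclusion carries on without Ago2.

In fly cells this is only a suspicion. But a normally benign insect-specific flavivirus can severely damage mosquito cells deficient in RNA interference, probably mimicking strong exclusion even when densities and challenge-only titres match. So follow both your lines with the first virus alone through day six, using microscopy and an MTT viability assay. Express each infected signal as a percentage of that line's mock, and report it beside exclusion, calculated as log10(challenge-only titre / pre-infected titre). Unless both lines stay comparably healthy, leave Ago2's role unresolved, however strong the suppression.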